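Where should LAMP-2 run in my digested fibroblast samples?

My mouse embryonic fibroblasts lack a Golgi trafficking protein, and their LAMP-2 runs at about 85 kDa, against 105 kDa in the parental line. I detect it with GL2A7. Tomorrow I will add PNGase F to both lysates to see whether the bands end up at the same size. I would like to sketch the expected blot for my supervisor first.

Best answer: Sketch both digested lanes blank. GL2A7 is liable to lose recognition of mouse LAMP-2 after PNGase F, and empty lanes cannot demonstrate convergence. Results differ among labs, so verify this beside identically handled samples without enzyme.

To answer your question, probe a duplicate blot with an antibody proven to bind deglycosylated LAMP-2, such as a validated tail antibody matching your isoform. Confirm digestion by checking that LAMP-1 shifts, using C54H11. If both LAMP-2 bands then meet around 40-50 kDa, your lines differ in N-glycosylation.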